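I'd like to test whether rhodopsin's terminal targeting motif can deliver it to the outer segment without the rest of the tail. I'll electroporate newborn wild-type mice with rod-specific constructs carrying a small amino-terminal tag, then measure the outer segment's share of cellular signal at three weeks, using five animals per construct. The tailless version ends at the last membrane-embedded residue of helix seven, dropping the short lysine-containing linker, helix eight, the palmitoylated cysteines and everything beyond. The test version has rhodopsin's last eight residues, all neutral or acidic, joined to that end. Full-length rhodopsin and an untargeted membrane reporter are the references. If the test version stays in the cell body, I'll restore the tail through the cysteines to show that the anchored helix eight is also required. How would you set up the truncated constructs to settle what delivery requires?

Your amino-terminal tag leaves the motif's free carboxyl end available, as it needs to be. Native rhodopsin might carry some truncated protein along, and untargeted membrane proteins can reach the outer segment anyway, but your tailless construct and reporter provide those backgrounds. Delivery clearly above both would be informative.

Failure is harder to read, because the protein must insert correctly and leave the endoplasmic reticulum before the motif can direct it anywhere. Positive charges beside a membrane helix help keep that end in the cytoplasm. Your cut removes the lysine-containing linker and the basic residues of helix eight, then substitutes a neutral and acidic peptide. Helix seven is already a fairly polar membrane segment, so it may fail to anchor, leaving the motif in the lumen. Even if it inserts properly, the receptor may misfold, or hold the motif too close to the membrane for its partners to bind.

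Any of these could leave your test protein in the cell body. What would restoring the tail through the cysteines then prove? It would return the charges, spacing and folding support together with the anchored helix. You could get a convincing rescue and conclude that helix eight is needed for targeting, when you had only repaired damage caused by the cut. I can't be sure that damage would occur, but your localization measurement could not distinguish it.

I would build both truncations on a backbone that retains the native linker, followed by a short flexible spacer carrying a few lysines or arginines and no cysteines. End one there and add the eight residues to the other. Before using mice, check in cultured cells that the motif is accessible to antibody when only the plasma membrane is permeabilized, and that both proteins reach the surface, using full-length rhodopsin for comparison. Retention at that stage would point to faulty assembly. Only if the test protein passes both checks and still fails in rods would I use the helix eight rescue to argue for a targeting requirement.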